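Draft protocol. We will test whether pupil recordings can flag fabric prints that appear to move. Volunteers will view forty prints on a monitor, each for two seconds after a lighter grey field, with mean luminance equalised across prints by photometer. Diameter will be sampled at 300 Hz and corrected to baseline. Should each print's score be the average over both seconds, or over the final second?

Comments. The obvious worry, that paler prints will shrink the pupil more, is covered by the luminance matching. More consequential is that one option ignores the start of a triggered response. When a disturbance corrects itself, delayed measurement mostly captures the correction. In zebrafish, a label for dividing cells can miss sensory cell regeneration if given after a day of injury, probably because DNA replication came first.

Your fleeting event is the constriction that motion illusions can evoke from about 350 ms, with recovery beginning near one second. Dropping that stretch as light reflex could let troublesome prints pass. Screening individual prints this way is unproven, so validate it as follows.

1. Average over both seconds for every print.
2. Fit the slope from 400 to 650 ms, looking for negative values.
3. Pair candidates with stable-looking prints of similar colour, shape, contrast and spatial frequency.
4. Collect motion ratings afterwards, and compare viewers who did and did not see the same print move, checking that their gaze was equally steady.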